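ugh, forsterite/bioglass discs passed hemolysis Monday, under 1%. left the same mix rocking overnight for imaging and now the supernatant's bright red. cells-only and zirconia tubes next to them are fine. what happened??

Most likely the discs kept reacting with the buffer, which can cause heavy lysis overnight despite a clean short test. My best bet for the mechanism is pH, though that needs checking. Bioglass and forsterite both release alkali as they dissolve, and a small volume of buffer that copes for a few hours can be overwhelmed by morning. The healthy controls argue against old blood or rocking alone, and Monday's result stands, but only for that exposure time.

Check the pH of the red tube against both controls now, with a strip if the sample is tiny, ideally after spinning it down. Around 9 or higher points strongly to alkalinity. If it is near 7.4, suspect other ion changes, or grinding by rough discs or shed particles, which smooth zirconia wouldn't reproduce. Look for grit and chipped edges. Contamination from unsterile discs comes a distant last, and would show as bacteria under the microscope.

To separate these, run one disc stationary, one rocking, and cells in disc-free overnight extract, both as is and adjusted to pH 7.4. Lysis that disappears on neutralizing confirms pH, while lysis only with rocking means abrasion.

Before calling the discs nonhemolytic, measure fresh ones at 1 and 24 hours, each with its own controls and cell-free blanks, and report both. Closed tubes probably exaggerate damage, so late lysis doesn't prove harm in vivo.

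For imaging, presoak discs for 24 to 48 hours, changing buffer until the pH holds, then incubate with fresh cells for one to three hours without rocking and fix in 2.5% glutaraldehyde. If you need overnight contact, use more volume with 25 mM HEPES. Report any presoaking, since it changes the surface.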